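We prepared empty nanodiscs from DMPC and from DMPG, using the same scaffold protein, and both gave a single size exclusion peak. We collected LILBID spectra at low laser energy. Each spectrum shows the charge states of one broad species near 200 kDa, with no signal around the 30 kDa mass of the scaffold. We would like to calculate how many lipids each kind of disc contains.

A hasty correction for lipid loss would inflate the DMPG result. Such loss matters when a strong laser pulse breaks discs into scaffold monomers. In that regime, short saturated PG and smaller scaffolds give fewer adducts, PC stays high, and dioleoyl PC, PG and PS come out alike despite their different headgroup bonding.

Here the spectra contain only particles of whole-disc mass and no free monomers. The discs survived, so ordinary mass balance applies.

An ion of charge z appears at M/z, so multiply each peak's centroid by the magnitude of its charge to obtain M. Each disc contains two scaffolds of mass S and n lipids of mass L. Therefore M = 2S + nL, which rearranges to

n = (M − 2S) / L.

Use the exact mass of your scaffold construct, with L = 678 Da for DMPC or 667 Da for DMPG. Halve n for the number per leaflet. Residual water and counterions can raise the apparent mass, so report an approximate mean and check that the charge states agree. Both samples take the same calculation.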